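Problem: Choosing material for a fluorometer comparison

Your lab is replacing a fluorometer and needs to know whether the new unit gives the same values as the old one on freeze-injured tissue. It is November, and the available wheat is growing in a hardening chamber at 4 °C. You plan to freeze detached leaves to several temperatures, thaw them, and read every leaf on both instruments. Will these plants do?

Use the chamber plants. The source and season of leaves matter when fluorescence stands in for winter survival. For that purpose, central European field wheat predicts better in February than in December or January, and leaves hardened above freezing are not guaranteed to track survival. Here both instruments read the same leaves, and you only need to know whether they agree.

1. Include unfrozen leaves and several freezing temperatures, so that the samples range from healthy to badly injured.
2. Match pulse intensity and duration as closely as the instruments allow.
3. Mark one spot per leaf, and dark-adapt it for 30 minutes before each reading.
4. Alternate which instrument goes first, so that changes after thawing do not bias the comparison.
5. Plot each paired difference in Fv/Fm against the pair's mean, looking for an offset or a trend with injury. Repeat for other parameters you use.

Set your acceptable difference beforehand, run the comparison this November, and adopt the new unit if it stays within that limit.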